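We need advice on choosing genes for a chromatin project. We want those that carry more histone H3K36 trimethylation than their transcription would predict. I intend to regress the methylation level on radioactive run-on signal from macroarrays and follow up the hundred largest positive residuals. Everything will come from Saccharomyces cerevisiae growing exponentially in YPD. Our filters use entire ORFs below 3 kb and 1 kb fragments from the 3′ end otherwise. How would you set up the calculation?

Your shortlist depends on the transcription values you feed the regression, and those need a length correction first. In this system, run-on signal decreases with ORF length more steeply than Pol II ChIP signal, which decreases only slightly. Normalizing to genomic DNA does not remove the discrepancy. Where methylation rises with transcription, a long gene with a low run-on value gets a low prediction and can reach your list on account of its size.

1. Obtain ORF lengths and Pol II ChIP values for the same growth conditions.
2. Divide each run-on signal by the genomic DNA signal from the same filter, and average the replicates.
3. Take log2 of both assays. Standardize each by subtracting its mean and dividing by its standard deviation, and keep those two numbers for run-on.
4. Sort the genes into entire-ORF probes and 3′-fragment probes.
5. Within each group, fit lowess curves of score against ORF length, one for run-on and one for ChIP. Begin with a span of 20%.
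6. At each gene's length, calculate: new score = run-on score − (fitted run-on − fitted ChIP). This step matters most, because simply aligning the groups at 3 kb would leave the decline within them.
7. Multiply the new score by the saved standard deviation and add the saved mean. Raise 2 to that power to recover the linear scale.

The resulting values follow ChIP's length trend by construction, so don't cite that agreement as validation. It is also possible that long genes hold a greater share of arrested polymerases, visible only to ChIP, in which case the correction overstates their transcription.

Regress methylation on the log2 of the corrected run-on values, and take your hundred candidates from the residuals of that fit.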